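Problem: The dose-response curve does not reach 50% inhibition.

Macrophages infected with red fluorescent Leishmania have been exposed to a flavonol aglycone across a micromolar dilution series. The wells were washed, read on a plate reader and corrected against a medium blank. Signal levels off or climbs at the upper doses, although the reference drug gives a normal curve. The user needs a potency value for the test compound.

Take the IC50 from stained amastigote counts. At tens of micromolar, these compounds can give macrophages a red background that mimics surviving parasites and may resist washing and blank subtraction.

Fix and Giemsa-stain matching chamber slides, then examine 200–500 macrophages per culture. Multiply percent infected by mean amastigotes per infected cell, normalise to vehicle and fit by nonlinear regression.

Keep fluorescence only for doses where washed, treated, uninfected cells stay within vehicle variation and infected wells show no rise. No universal cutoff is established, and a normal reference curve cannot exclude interference.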